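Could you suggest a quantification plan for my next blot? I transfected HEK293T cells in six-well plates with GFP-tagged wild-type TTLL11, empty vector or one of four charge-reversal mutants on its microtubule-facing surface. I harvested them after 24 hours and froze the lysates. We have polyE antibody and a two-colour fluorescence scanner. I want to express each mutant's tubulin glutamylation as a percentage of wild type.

Your priority is to identify β-tubulin with its own antibody. In these cells, TTLL11 also modifies an unknown protein lying between α and β, even when microtubule binding is poor. Taking the next band below α, or boxing the whole region, could make your mutants look misleadingly healthy. Empty-vector subtraction leaves that signal in place.

1. Add inactive E441G and binding-defective I594W controls, and check GFP for comparable expression.
2. Separate a load within the linear range on a 10% gel containing 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% Sigma L5750 SDS.
3. Image polyE in one colour and the α and β antibodies in the other.
4. Outline α, the middle band and β individually, rerunning the gel if they merge.
5. Divide β polyE by total tubulin to obtain R, then report 100 × (R_mutant − R_empty)/(R_wild-type − R_empty). Keep the middle band in its own column.

This pattern is known only from qualitative overexpression blots, so verify that your I594W lane retains the middle band while β fades.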